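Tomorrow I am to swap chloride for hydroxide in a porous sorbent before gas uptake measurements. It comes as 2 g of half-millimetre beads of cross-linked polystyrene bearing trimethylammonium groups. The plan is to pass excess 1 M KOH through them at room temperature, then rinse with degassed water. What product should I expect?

A strong reagent in excess makes me pause, because more drive can mean less function. Yeast given too much of a protein-destroying system's receptor can remove its target less completely, possibly because the components stop meeting.

The nearby example is Co2Cl2(bbta), a framework in which KOH can produce Co(OH)2, probably by dislodging cobalt. Labs report differing outcomes, so there I would check purity and use three 24-hour soaks in 1 M ammonia, at 1 mL per mg.

But that side reaction needs a metal, and these beads have none. Their charges are covalently attached. I expect the ordinary hydroxide form, so I'll run the KOH until the effluent is chloride-free and rinse as planned.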